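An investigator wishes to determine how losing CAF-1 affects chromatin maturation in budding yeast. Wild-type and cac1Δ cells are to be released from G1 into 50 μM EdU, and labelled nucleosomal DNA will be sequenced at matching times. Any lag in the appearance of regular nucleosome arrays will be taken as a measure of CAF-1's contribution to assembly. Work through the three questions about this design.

A hasty result would attribute the whole lag to missing CAF-1, although the label could have caused much of it.

**1. Why is equal EdU exposure an unfair comparison?**

The mutant normally replicates with nearly wild-type timing, but this dose can activate its checkpoint and severely hinder S phase while sparing wild type. Sampling later just collects stressed cells later. This warning rests on qualitative evidence from one mutant. For other assembly mutants, reduced doses or pulse-chases, first compare S-phase progression and checkpoint activation in labelled and unlabelled cells.

**2. How should replicated DNA be isolated instead?**

Separate it by density in both strains, because isotopes leave its chemistry intact. Establish uniformly heavy DNA at 30°C using ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate. Follow a 90-minute alpha-factor arrest in heavy medium with filtration, washing and 60 more minutes of arrest in light rich medium. Wash again and release into light medium at 23°C without EdU. Fix approximately every five minutes between 33 and 60 minutes, and at 80, adapting to the strains.

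After MNase digestion, load purified DNA into a solution of 1.4 g CsCl per gram of Tris-EDTA. Use a vertical rotor at 65,000 rpm (50 hours), 50,000 rpm (18 hours) and 28,000 rpm (3.5 hours). Recover about 20 fractions, and dialyse and sequence the heavy-light DNA, which has replicated, alongside the heavy-heavy DNA, which has not.

**3. What can these data establish?**

Once early heavy-light reads show similar spreading from origins, assign ages by dividing the one-sided distance containing half the reads at isolated origins by 1.6 kb/min. Promoter-aligned peaks in the two fractions, supported by dinucleosome lengths, should reveal temporarily wider nascent spacing in cac1Δ, around 170 rather than 165 bp. Enrichment is modest, however, and DNA younger than about five minutes is missed. EdU remains better for the earliest kinetics in strains that tolerate it.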